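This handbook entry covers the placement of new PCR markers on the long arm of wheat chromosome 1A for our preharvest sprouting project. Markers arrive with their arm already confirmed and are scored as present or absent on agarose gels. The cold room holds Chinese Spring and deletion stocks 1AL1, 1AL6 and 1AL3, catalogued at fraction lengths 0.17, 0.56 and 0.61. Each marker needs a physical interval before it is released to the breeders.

1. Always run 1AL1 and 1AL3, and treat 1AL6 as supplementary. It retains some sequences from 0.61–1.00, so reading its bands as proximal misplaces distal markers. PCR detects surviving DNA regardless of how short the chromosome looks.

2. Include Chinese Spring and several known distal markers spaced along the arm. One control can miss a partly retained segment.

3. Sort the lines by breakpoint and confirm that a marker lost from a longer arm is lost from all shorter ones. Replication alone cannot test a breakpoint. Evidence across seed lots is lacking, so check each new lot.

4. If a line repeatedly breaks that order for several markers, withdraw it as a boundary and look up its other recorded aberrations.

5. Use the consistent lines to assign intervals. Bands in both 1AL1 and 1AL3 mean centromere to 0.17, a band in 1AL3 alone means 0.17–0.61, and no band in either means 0.61–1.00.

6. Compare with linkage or synteny as an independent check, expecting approximate agreement.

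7. Enter any marker supported only by a 1AL6 band as "1AL, bin unresolved", because it could still be distal.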